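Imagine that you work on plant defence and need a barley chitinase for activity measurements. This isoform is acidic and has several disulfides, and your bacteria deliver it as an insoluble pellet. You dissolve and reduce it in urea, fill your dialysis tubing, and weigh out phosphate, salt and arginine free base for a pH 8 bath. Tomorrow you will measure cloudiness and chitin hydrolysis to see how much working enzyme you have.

Now, most of you would dissolve all three powders and reach for the acid. Think about what that acid removes. Fifty millimolar arginine base overwhelms twenty millimolar phosphate and carries it up to pH ten or ten and a half. Up there, your protein is more negatively charged and its thiols exchange more readily. Both could help it fold before it clumps. Pull the pH down, and you may get a precipitate with all the arginine still present.

So bring the phosphate and salt to eight first. Stir in 8.71 grams of arginine per litre, chill it, read the meter, and leave that solution alone. Pour off two portions and titrate those to nine and eight. Dialyse a little protein against each, assay them all at the same pH, and give the remainder to whichever returns the most total activity.

Why compare? Because the evidence is slender, and plenty of proteins are happy at eight. Alkali also causes damage, so use fresh urea, stay cold and don't linger. If a protein is alkali-sensitive, or its isoelectric point is near ten, choose another route.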